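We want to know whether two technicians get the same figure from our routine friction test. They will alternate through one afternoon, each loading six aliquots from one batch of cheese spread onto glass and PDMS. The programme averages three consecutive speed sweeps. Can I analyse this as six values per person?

Best answer: Ageing of the batch is the obvious concern, but alternating shares it between them.

Your figure pools repeated passes over one portion, and a test that changes its sample makes such averages misleading. In cheese spreads, sliding probably merges droplets into a slippery fat film, by an amount that depends on the recipe. That's why product comparisons use first sweeps of fresh aliquots.

To mislead, though, it needs you to be comparing recipes or describing the intact food. You're asking whether two people reproduce one routine figure, and any breakdown is simply part of that figure.

So yes, keep the programme and take one mean per aliquot. Report the difference between technicians with its confidence interval, using six values each, and judge it against your usual tolerance.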